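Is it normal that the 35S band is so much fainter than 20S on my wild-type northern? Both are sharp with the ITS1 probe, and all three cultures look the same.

Yes, that's just what wild type should look like. The 35S is processed very quickly, and in growing budding yeast much of the pre-rRNA is cleaved during transcription, so it never exists as full-length 35S at all. The 20S lasts longer because it has to reach the cytoplasm before becoming 18S. Sharp bands and three matching cultures suggest your RNA is good, so carry on.

If you want to quantify both, take a short exposure for 20S and a longer one for 35S, keeping each unsaturated. Harvest any strains you're comparing at the same OD, since precursor levels fall as growth slows.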